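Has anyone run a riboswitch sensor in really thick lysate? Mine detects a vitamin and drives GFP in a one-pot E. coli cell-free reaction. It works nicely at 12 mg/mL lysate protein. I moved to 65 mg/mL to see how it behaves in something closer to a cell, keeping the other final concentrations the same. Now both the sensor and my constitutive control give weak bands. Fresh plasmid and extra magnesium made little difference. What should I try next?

Try more nucleoside triphosphates (NTPs). Your constitutive control dropped too, which points to the reaction as a whole. Thick lysate has a higher NTP optimum than thin lysate, so carrying over the old concentration can leave you with far less protein. If you have heard that extra NTPs inhibit expression, that is true at ordinary lysate levels. At high levels, two to three times the normal amount can undo much of the loss.

Using the control plasmid, set up 1×, 2× and 3× NTPs at both 12 and 65 mg/mL. Here 1× is 1 mM for both ATP and GTP and 0.67 mM for both CTP and UTP. Go higher, toward 6×, only if the bands keep strengthening. Then titrate magnesium again, since every 1× adds roughly 3.3 mM of nucleotide that binds it.

Aim for something near your old yield. These doses aren't established for riboswitches, so repeat the comparison on another day, then test the sensor with and without vitamin. Its response may itself be sensitive to NTPs and magnesium.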